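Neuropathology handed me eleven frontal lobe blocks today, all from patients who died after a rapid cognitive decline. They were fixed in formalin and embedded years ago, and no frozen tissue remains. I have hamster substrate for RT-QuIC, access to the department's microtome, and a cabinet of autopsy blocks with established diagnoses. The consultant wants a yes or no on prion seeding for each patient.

The natural first move is to load plenty of homogenate, since fixation costs so much activity, and accept whatever lights up. Inhibition probably wouldn't stop me after dewaxing. But negatives can also react at 10⁻² or 10⁻³ tissue. That varies between laboratories for unsettled reasons, so I need to see how ours behave.

The microtome comes first. A chance reaction may vanish on a rerun, but prions from someone else's block can keep returning. Every block gets one new blade for defacing and a second for sampling.

I'll pull dozens of negatives and some strong and weak positives, match their processing, including formic acid, and titrate from 10⁻² to 10⁻⁸. Reactive negatives get cleanly recut and retested before I pick the best-separating dilution. My opening candidate is 10⁻⁴, meaning 1:1,000 of a 10% homogenate.

After checking the settings on separate known blocks, I'll require two or more of four wells rising and an average peak above the negative mean plus five standard deviations. One rising well means four more, judging all eight, plus a recut. Anything reacting only when concentrated goes for immunohistochemistry.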